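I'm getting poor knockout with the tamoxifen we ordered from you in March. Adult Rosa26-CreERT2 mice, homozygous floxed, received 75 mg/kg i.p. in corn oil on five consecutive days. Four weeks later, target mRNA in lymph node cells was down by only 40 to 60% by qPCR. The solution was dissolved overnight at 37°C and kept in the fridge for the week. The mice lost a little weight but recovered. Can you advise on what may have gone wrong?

The likeliest cause is incomplete recombination, since your regimen is standard but floxed alleles vary in sensitivity. Undeleted lymphocytes may also have outgrown deleted ones over four weeks. Alternatively, refrigeration can precipitate tamoxifen and lower the dose, or your qPCR may detect transcript that lacks the floxed exon.

First, check that one primer sits within that exon. Then measure genomic deletion at one and four weeks after dosing. Deletion that falls suggests outgrowth, so analyse earlier. If it is low throughout, try 100 mg/kg or a second course, if your animal protocol allows. Use fresh, light-protected solution, warmed and free of crystals.

These results alone can't exclude a product problem. Please send us the lot number so we can look into it, and compare another lot if deletion stays poor.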